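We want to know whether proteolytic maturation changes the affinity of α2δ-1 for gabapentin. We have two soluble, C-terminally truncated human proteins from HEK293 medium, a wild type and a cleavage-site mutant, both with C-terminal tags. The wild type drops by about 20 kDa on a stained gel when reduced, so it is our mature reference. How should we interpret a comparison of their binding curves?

The comparison tests maturation only if the wild type is cleaved, so derive what each form would show.

Let A and D be the masses of the α2 and δ portions, including glycans. Unreduced, either form weighs essentially A + D. Reducing cleaved protein leaves a large species of mass A without the tag. Reducing a single chain leaves A + D with the tag attached. Therefore:

ΔM = unreduced mass − reduced mass.

Cleavage gives ΔM ≈ D, or about 11 kDa plus glycans. A single chain gives ΔM ≈ 0.

A gel cannot supply ΔM, because mobility also depends on shape and SDS binding. Mostly uncleaved soluble α2δ-1 can show your 20 kDa drop, for unknown reasons.

Instead, incubate aliquots with and without 10 mM DTT overnight at 4 °C, desalt, and compare them by linear MALDI-TOF. Also blot both for the tag, repeating with denaturing reduction if the methods disagree.

If tag and mass remain, as is likely, your reference is mostly uncleaved. Matching binding curves would then say nothing about maturation.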